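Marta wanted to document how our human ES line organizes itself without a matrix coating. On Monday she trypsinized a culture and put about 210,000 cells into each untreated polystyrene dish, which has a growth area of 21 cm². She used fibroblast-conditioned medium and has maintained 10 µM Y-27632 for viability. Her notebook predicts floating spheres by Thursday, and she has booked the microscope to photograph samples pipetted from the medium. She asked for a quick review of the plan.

Marta should photograph the bottom of the original dishes, where most living cells are likely to be attached and separate. Her pipetted samples would largely miss them.

Her prediction treats the plastic as nonadhesive and Y-27632 as only a survival aid. However, these cells' junctions depend on Rho activating ROCK, which keeps myosin II active by inhibiting myosin phosphatase. Blocking ROCK loosens the junctions. In conditioned medium it also permits attachment to untreated plastic, by an unresolved mechanism. The combination matters, since the same dose leaves colonies intact on Matrigel and does not support attachment to untreated plastic in mTeSR.

I recommend the following steps.

1. Keep the present medium and dishes, with 10 µM inhibitor throughout. Her seeding density of 10,000 cells/cm² suits dispersed growth.
2. Focus on the surface on days 2–3, looking for compact cells with large nuclei.
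3. Passage with trypsin-EDTA every 3–4 days, since small clusters appear by about day 5. Allow a little over 30 hours per doubling.
4. Stain these cultures and Matrigel colony controls for Oct3/4 and E-cadherin. Divide the number of Oct3/4-positive cells with linear E-cadherin at shared borders by all Oct3/4-positive cells to get the cell contact index. Total E-cadherin protein can stay unchanged, so a blot cannot substitute.
5. Score about 50–100 cells in at least five areas, in three independent experiments, and use the comparison with colonies to settle dose and density.
6. Confirm Oct3/4 and Nanog expression, three-germ-layer potential and colony formation after return to Matrigel without inhibitor. Scattering alone does not show differentiation.

The checks matter because the evidence comes from one laboratory and does not establish karyotype stability. If Marta actually needs embryoid bodies, she should use about ten million cells per untreated 10 cm dish in unconditioned medium without inhibitor.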